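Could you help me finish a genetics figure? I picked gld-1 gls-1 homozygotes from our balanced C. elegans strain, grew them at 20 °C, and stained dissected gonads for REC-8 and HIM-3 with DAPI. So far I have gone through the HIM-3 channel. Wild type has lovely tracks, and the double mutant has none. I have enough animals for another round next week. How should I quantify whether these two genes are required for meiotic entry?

Use next week's animals for a phospho-SUN-1 stain before concluding anything. In gld-1 gls-1, HIM-3 is undetectable even though germ cells enter meiosis. Counting HIM-3 tracks could therefore make entry in essentially every gonad look like total failure. The missing RNA regulators might control HIM-3 expression, but the cause is unknown.

1. Pick mid-L4 animals and dissect about 24 hours later. Stain with anti-pSUN-1, anti-REC-8 and DAPI. Make sure the SUN-1 antibody is phospho-specific, since premeiotic cells also contain the protein.

2. Process wild type alongside to verify the antibodies, and check penetration in the mutant with GLH-2. Passing these checks does not show that the mutant makes HIM-3. For a negative control, use gld-3 nos-3. Avoid gld-2 gld-1, where you should expect some entry in more than half the germ lines.

3. Work proximally from the distal tip until nucleoplasmic REC-8 drops strongly and crescent-shaped nuclei appear. Some REC-8 will remain on meiotic chromosomes. You can look for this boundary in your existing images today.

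4. Call a gonad positive if nuclei past the boundary have pSUN-1 at their envelopes, regardless of HIM-3. A stray stained nucleus is insufficient, because dividing cells can stain too. You do not need pachytene or gametes, as cells may abandon meiosis after starting it.

5. Call it negative if REC-8 stays nucleoplasmic throughout and there is neither meiotic morphology nor meiotic marker staining. If REC-8 and nuclear shape indicate entry but pSUN-1 is missing, try another independent marker first.

6. Plot the fraction of positive germ lines for each genotype, and name the markers in the legend.

The loss of HIM-3 is documented for just one allele combination, so let agreement among pSUN-1, REC-8 and morphology settle the matter for your strain. If they indicate entry, say that the cells enter meiosis, without claiming that they build normal axes or finish it.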